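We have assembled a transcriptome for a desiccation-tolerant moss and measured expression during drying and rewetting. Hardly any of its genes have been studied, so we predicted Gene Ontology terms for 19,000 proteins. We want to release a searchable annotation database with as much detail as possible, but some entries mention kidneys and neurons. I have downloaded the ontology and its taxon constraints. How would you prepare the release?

Base your vocabulary on experimental knowledge from the whole green plant clade. The tempting shortcut is to remove each non-plant term and everything connected below it. However, curators have used descendants and regulators of some animal-centered terms for real plant processes, and your users would lose those too.

1. Gather every term with experimental support in any green plant. Expect something on the order of ten thousand. A moss-only collection would be far too sparse.
2. Add terms restricted to the clade, whether annotated or not.
3. Add their ancestors, keeping track of the source of each.
4. Compare this set with the constraints and count the conflicts, since their frequency is unknown. Examine the supporting annotations one conflict at a time. Accept real plant processes even below a prohibited term, and accept effects on other organisms if your database should cover them. Drop records that seem to be computational predictions under manual evidence codes, then regenerate the ancestors.
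5. Decide how to handle animal ancestors introduced by valid terms. Following only "is a" and "part of" links, and hiding such ancestors from search results while retaining them in the graph, are sensible but untested options.
6. Convert each prediction outside the set to its most specific allowed ancestor on every upward path. A neuronal label may reflect cellular machinery that moss shares, which outright deletion would conceal. Publish all replacements as hypotheses, with the original term in a separate field.

Audit both what left and what stayed. Give a reason for each experimental annotation removed, and find the annotations responsible for any animal terms remaining. Browse the excluded terms for valid functions nobody has annotated, and add them manually. Pay particular attention to water loss, because biology peculiar to mosses may be poorly covered.

This should preserve more detail than a GO slim. A gain in accuracy has not been shown, so evaluate that on held-out experimental annotations before advertising one.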